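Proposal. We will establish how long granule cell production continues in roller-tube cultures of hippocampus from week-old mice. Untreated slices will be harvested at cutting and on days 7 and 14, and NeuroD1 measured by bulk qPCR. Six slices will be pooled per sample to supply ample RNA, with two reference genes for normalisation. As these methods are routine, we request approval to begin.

Review. Roller cultures thin out, so readers will worry about RNA yield, but the pooling answers that. My reservation is that a marker's credentials in vivo are being transferred to an artificial setting without a test. Cells outside the body need not switch genes on and off on their usual schedule, so a summed signal may outlast the event it is supposed to report.

If NeuroD1 behaves that way here, the authors will overestimate how long production continues. It can do so on interface inserts, where the transcript stays near baseline for two weeks despite roughly 90% fewer granule cells being produced. The mechanism is unproven, and roller tubes may behave differently, but I would not approve the plan without a check.

Please include DCX and Hes5, and add harvests on days 1 and 3. In untreated interface slices, both fall by about half within three days and go on to 20–30% of baseline. Then label sister cultures with BrdU for 48 hours, beginning on day 0 or 7, and count BrdU/Prox1 cells per dentate area 14 days later. Retain only transcripts that move in the same direction as those counts.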